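Equal aggregate sizes in mutant and normal yeast prion strains seem to say that the mutation does nothing. But a tagged fragment used to trace the aggregates can erase a real difference, possibly by recruiting proteins that split them. A tracer can act on its target, even in the controls.

**Exercise.**

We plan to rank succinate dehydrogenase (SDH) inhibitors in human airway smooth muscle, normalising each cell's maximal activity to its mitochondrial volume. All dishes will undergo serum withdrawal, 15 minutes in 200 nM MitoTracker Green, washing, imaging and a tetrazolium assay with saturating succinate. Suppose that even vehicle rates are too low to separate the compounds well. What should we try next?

**Solution.** Every group carries a label at the site being measured, so any effect of labelling is built into the baseline. The dye matches the yeast fragment, and SDH activity matches aggregate size. Our vehicle cells are probably already partly inhibited, leaving less signal for distinguishing compounds.

This routine loading lowers maximal SDH activity despite extensive washing and an artificial electron carrier. First assay unstained sister cultures to see how much activity returns. Then substitute matrix-targeted GFP, which causes no detectable inhibition: transduce for 24 hours and withdraw serum for 48. Verify it against unlabelled cells, using 20–30 per group. Remeasure the volumes too, because GFP gives higher densities than MitoTracker.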